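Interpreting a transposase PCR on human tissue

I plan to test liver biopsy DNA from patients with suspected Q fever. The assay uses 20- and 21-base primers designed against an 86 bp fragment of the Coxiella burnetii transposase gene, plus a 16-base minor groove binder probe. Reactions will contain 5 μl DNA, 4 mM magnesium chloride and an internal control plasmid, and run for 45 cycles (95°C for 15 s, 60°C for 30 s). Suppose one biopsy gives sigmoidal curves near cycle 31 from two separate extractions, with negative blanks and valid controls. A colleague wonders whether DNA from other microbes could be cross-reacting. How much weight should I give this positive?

A signal requires both primers and the probe to match within one short stretch of DNA, and a short minor groove binder probe tolerates mismatches poorly. Unrelated microbes are very unlikely to satisfy all three at 60°C. The plausible exceptions are Coxiella-like tick endosymbionts with related transposase sequences, but these would hardly be expected in human liver. Cycle 31 suggests roughly hundreds of target copies, comfortably above the detection limit, and agreement between two extractions with clean blanks argues against stray contamination.

Give this positive substantial weight. Report C. burnetii DNA as detected, which strongly supports Q fever here, and use serology and the clinical picture to distinguish acute from persistent infection.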